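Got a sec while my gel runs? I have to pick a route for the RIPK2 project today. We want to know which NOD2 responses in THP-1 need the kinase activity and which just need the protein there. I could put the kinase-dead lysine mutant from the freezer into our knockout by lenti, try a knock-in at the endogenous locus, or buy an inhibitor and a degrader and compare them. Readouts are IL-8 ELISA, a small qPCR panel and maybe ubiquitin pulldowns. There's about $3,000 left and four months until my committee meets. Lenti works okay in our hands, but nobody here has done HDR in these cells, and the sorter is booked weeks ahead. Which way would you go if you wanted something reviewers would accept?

I'd go with lenti add-back into your knockout, backed by one inhibitor. It fits your time and money, whereas first-time HDR in THP-1 could eat all four months. Inhibitor versus degrader alone is ambiguous, because many RIPK2 inhibitors also block XIAP binding.

1. Sequence the freezer construct and make D146N too. Lysine 47 mutants can affect signaling beyond catalysis, and in some kinases lysine mutants keep enough activity to mimic scaffolding, so reviewers will want both.
2. Transduce empty vector, wild type and both mutants at an MOI around 0.3, making two independent pools each. Use antibiotic selection to skip the sorter, with a marker your knockout doesn't already carry.
3. Match expression to parental cells by western. Overexpressed RIPK2 signals by itself, so use a weak or inducible promoter. Your mutants may well be inactive, but check autophosphorylation against empty vector, diluting wild-type lysate into knockout lysate to show you could detect under 10%.
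4. Stimulate with about 200 ng/mL L18-MDP, taking pulldowns at 30 to 60 minutes, RNA at four hours and IL-8 overnight. Run three independent experiments, including a submaximal dose and a TNF control.
5. Add GSK583 at about 1 µM. If it blocks responses rescued by a verified inactive mutant, it's acting beyond catalysis.

Responses rescued by a verified inactive mutant need only the protein, and I'd expect many will be. Rescue by a partly active mutant but not an inactive one suggests a little activity suffices. Those rescued only by wild type likely need activity, provided the mutants still bind XIAP. Aim for validated pools by week six, and buy the degrader only if wild-type rescue fails.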